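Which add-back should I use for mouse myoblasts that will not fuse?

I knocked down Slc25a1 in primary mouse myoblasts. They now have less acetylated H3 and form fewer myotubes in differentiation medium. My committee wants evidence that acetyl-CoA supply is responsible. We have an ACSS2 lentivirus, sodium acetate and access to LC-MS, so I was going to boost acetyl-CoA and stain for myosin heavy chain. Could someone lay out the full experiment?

Make citrate restoration your main rescue, because acetyl-CoA from acetate may not replace what ACLY makes from citrate. In airway basal cells short of SLC25A1, ACSS2 plus acetate makes ciliated differentiation worse although ACSS2 raises total acetyl-CoA, while citrate with an importer partly repairs it. Acetate does restore histone acetylation in some other ACLY-deficient cells, so you must test substitution for myoblast fusion directly.

1. Knock down Acly separately. A matching defect points toward citrate cleavage, but does not show that another source can substitute.
2. Put back knockdown-resistant SLC25A1, either wild type or a transport-dead version such as human R282H. Match their protein levels. If only the wild type works, transport is implicated.
3. Check whether your myoblasts express the plasma membrane citrate transporter SLC13A5, and express it if they do not. Otherwise, a negative result could simply mean that citrate never entered.
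4. Run empty vector and transporter, each with and without citrate. Use your LC-MS to confirm that intracellular citrate increases, and include enough replicates to see an incomplete rescue.
5. Measure acetate in your complete medium, including serum. A background near 2 mM may already be saturating.
6. As a separate test of source, run neither addition, acetate alone, ACSS2 alone and both, in control and knockdown cells. These eight conditions reveal harm from the bypass itself. Analyze for change in either direction.
7. Judge every arm by chromatin and fate. Measure accessibility and H3K27 acetylation at Myog early in differentiation, then fusion index and myosin heavy chain once controls have formed myotubes. Total acetyl-CoA cannot tell you whether lineage genes are being supplied.

If citrate helps and Acly knockdown matches, a failed bypass supports dependence on the citrate route. It would not prove separate acetyl-CoA pools, since excess ACSS2 could be harmful in its own right.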